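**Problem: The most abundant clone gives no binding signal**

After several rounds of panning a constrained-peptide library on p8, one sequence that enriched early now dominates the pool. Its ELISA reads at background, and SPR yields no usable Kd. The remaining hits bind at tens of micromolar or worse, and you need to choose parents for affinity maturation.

**Possible cause:** Avidity can enrich binding below both assays' limits, so discarding this clone could cost you the best parent.

**Action:** Advance it provisionally with your strongest confirmed hit. Test whether that hit's peptide competes with it, remembering that it could bind elsewhere. Scan its non-cysteine positions individually with NNK and pan about twice. It may merely grow quickly, so abandon it if recovery and residue preferences persist unchanged without target. Otherwise, keep its binding loops and randomize each untouched loop on p8. Transfer only improved descendants to p3, where weak binders are easily lost.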